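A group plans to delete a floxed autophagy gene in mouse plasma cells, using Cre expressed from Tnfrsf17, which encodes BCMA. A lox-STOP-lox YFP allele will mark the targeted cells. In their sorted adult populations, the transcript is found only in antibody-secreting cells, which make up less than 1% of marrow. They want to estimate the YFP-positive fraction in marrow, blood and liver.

First tabulate the gene's expression at every separate stage from oocyte through early post-implantation. The reason follows from how a cell becomes fluorescent.

Excision is permanent and inherited. Let p(s) be the probability that a still-intact reporter recombines during stage s of a cell's ancestry. The cell stays dark only by escaping at every stage, so the expected labeled fraction is

F = 1 − [1 − p(1)] × [1 − p(2)] × … × [1 − p(adult)].

Adult sequencing, or even a clean direct reporter in adults, informs only the final factor. If any early p approaches 1, F approaches 1 in all descendant tissues.

Tnfrsf17 transcripts appear at the 4-cell and early 8-cell stages and vanish by the blastocyst. Expect YFP throughout marrow, blood and liver, roughly a hundredfold or more above the adult-based estimate, and treat the autophagy gene as potentially deleted everywhere.

No established threshold converts transcript counts into p. The pulse's timing is inferred, and ubiquitous labeling rests on one line with a sensitive reporter, so other alleles may differ. Compare the first litter's blood and liver with Cre-negative reporter littermates, and consider adult-induced CreERT2 with uninduced controls.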